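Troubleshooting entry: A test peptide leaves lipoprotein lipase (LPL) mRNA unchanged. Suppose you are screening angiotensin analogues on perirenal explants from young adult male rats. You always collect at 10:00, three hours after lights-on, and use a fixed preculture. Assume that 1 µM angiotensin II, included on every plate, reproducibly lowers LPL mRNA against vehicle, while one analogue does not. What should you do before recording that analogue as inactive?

Keep your collection schedule and troubleshoot the analogue in the ordinary way.

Donor state is a concern when angiotensin II itself fails to act. It suppresses LPL mRNA in perirenal fat from fed males collected 6 or 12 hours after lights-on, but not detectably at lights-on, at mid-dark or after a 12-hour fast. That is why a new assay should start with fed rats at six hours. Mid-morning collection is not established in general, and the importance of timing after about two days of preculture is unclear.

Here, however, the reference hormone works reproducibly on the same plates. Your tissue is responsive under your own conditions, so neither a new hour nor a comparison of collection times is needed.

1. Hold feeding, collection time and preculture length as they are, so that new runs remain comparable with earlier ones.
2. Confirm the analogue's identity, stock concentration and dilution arithmetic. Check that it dissolves fully and that its solvent matches the vehicle control.
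3. Prepare a fresh aliquot, because peptides can degrade during storage or stick to plastic.
4. Split each rat's perirenal fat among vehicle, a range of analogue concentrations and 1 µM angiotensin II. Use your normal exposure within the 12–24 hour reference window, and keep other depots out of the wells.
5. Verify that the analogue leaves your reference genes stable and the explants healthy.
6. Calculate the change from vehicle within each rat, then summarize across rats with a confidence interval. Check that the interval is narrow enough to exclude an effect you would care about.

If fresh analogue lowers LPL mRNA, replace the old stock and repeat the affected runs. If it remains without effect while angiotensin II works, record it as having no detectable activity at the concentrations and exposure tested, and continue the screen at 10:00.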